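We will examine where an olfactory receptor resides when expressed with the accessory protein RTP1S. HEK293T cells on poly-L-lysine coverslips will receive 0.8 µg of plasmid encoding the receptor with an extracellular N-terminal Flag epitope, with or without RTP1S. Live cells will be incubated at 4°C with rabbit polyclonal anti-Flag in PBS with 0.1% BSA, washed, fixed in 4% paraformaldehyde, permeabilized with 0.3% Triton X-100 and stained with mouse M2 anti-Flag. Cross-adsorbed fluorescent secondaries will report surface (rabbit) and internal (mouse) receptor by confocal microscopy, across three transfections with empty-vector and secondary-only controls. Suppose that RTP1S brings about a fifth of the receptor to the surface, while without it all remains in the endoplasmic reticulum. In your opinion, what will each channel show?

Live labelling at 4°C restricts the rabbit antibody to surface receptor and suppresses endocytosis. It may leave some epitopes free for M2, but these would be only part of a pool comprising one fifth of the receptor. Any resulting mouse signal would coincide with the rabbit-positive rim, so it could neither create surface staining nor explain the much larger intracellular pool.

Without RTP1S, the rabbit channel will be at background and the mouse channel will show a reticular, perinuclear ER pattern. With RTP1S, the rabbit channel will outline transfected cells, often in puncta, while the mouse channel will remain predominantly intracellular, perhaps with a faint rim. Both controls should be essentially dark.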